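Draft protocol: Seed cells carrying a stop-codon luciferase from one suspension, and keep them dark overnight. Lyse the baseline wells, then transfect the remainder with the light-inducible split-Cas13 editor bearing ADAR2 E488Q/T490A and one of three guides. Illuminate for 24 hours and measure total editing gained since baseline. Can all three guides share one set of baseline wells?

Comments: An unlit sample is serving as the starting level, which is risky wherever a supposedly idle component is plentiful. Bacterial T7 promoters, for instance, keep expressing under saturating repressor. Likewise, overexpressed hyperactive ADAR2 edits reporters in darkness without a guide, so that dark background depends mainly on the deaminase chosen.

That requires the deaminase to be in the cells, however. These wells are lysed before transfection, so they contain no editor of any kind and represent the same starting point for every guide. Sharing them is sound.

1. Lyse triplicate baseline wells immediately before transfection.
2. Run triplicate illuminated wells for each guide.
3. Measure every sample in the same way and subtract the common baseline.
4. Repeat on separate days, reporting the total gain for each complete editor.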